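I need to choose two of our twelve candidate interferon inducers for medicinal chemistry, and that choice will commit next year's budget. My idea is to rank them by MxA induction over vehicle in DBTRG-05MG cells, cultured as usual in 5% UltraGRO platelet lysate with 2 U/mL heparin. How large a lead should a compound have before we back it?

Fix the baseline before choosing a margin. Your medium itself raises MxA and STAT1, STAT2 and IRF3 phosphorylation in these cells, so you would be ranking effects on already stimulated cultures. Is the lysate provoking an interferon response? I think it most likely is, although heparin or absent serum may add something.

Use 10% fetal bovine serum without lysate or heparin in every well. Take never-exposed stock, or first verify that yours has equally low phospho-STAT1, IFN-β and MxA. Back the two compounds whose lead there exceeds the variation between independent runs.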